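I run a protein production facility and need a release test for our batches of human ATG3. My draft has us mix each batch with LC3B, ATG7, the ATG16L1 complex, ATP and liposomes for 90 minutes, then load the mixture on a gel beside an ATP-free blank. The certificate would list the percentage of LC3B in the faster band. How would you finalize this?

Spin down the liposomes before denaturing anything, using about 180,000 × g for half an hour. Otherwise even dead ATG3 could pass, because ATG7 alone uses ATP to make soluble AMPylated LC3B, which can share the product's gel position.

Load the same share of pellet and supernatant, and certify the fast pellet band as a percentage of their combined LC3B. Add a blank without ATG3, since your present blank suppresses intermediate and product alike. The error's size under your conditions is unknown, but the fast supernatant band's share of total LC3B estimates it.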